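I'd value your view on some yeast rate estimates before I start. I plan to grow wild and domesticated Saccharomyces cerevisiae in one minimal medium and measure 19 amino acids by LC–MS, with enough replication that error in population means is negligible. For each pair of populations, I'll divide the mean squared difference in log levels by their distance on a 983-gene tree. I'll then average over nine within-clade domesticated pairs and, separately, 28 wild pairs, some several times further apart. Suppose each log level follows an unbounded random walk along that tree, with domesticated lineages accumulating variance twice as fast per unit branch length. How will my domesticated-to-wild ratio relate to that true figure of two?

I'll start with what the instrument sees. LC–MS responds to ions reaching the detector, so each peak reflects an amino acid's concentration multiplied by a response factor. A constant factor cancels in a difference of logs. Strain-specific ion suppression or extraction efficiency would not cancel, and that gives me a possible false signal.

What would I see if the two groups really evolved at the same rate? Any extra variance unrelated to ancestry gets divided by distance, inflating the closer domesticated pairs most and pushing the ratio above one. To matter, though, it must be an appreciable fraction of the squared differences between close relatives. Your replication removes the random part, and with one species in one medium I have no particular reason to expect a large systematic remainder. Labelled internal standards would cover suppression.

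Could the longer wild distances distort things by themselves? They would if levels approached a limit, because distant pairs would then look slow. In an unbounded random walk, however, the expected squared difference equals the rate multiplied by the path length. Dividing by that length recovers the rate for near and distant pairs alike, and within-clade domesticated pairs should span only domesticated branches.

I also notice that pairs share branches and amino acids share pathways, so you have fewer independent observations than the counts suggest. That leaves each average unbiased but widens its scatter. My rough estimate is 20% uncertainty in the ratio with independent amino acids, and more if they move together. A noisy denominator also adds an upward bias, probably only a few percent.

Under your model, then, I expect a ratio of about two, with no meaningful inflation from the unequal distances. Simulating the walk on your actual tree will give you an interval around it.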